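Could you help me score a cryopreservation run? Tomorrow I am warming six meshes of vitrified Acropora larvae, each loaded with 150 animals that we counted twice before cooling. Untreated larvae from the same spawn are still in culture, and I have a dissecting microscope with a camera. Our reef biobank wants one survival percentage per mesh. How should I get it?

Compare swimmer volumes with those of untreated siblings before calling any count survival. Vitrified larvae can apparently crack into pieces that swim like normal, smaller larvae, so one animal may be counted repeatedly.

At 24 hours, count only normally shaped bodies swimming forward. Photograph about 100 unselected swimmers and 100 controls with a scale. Calculate V = (4/3)πb²c, where b and c are half the long and short axes. Report 100 × swimmers/150 beside the treated-to-control median volume ratio. If swimmers are markedly smaller, that percentage is only an upper bound on whole-larva survival.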